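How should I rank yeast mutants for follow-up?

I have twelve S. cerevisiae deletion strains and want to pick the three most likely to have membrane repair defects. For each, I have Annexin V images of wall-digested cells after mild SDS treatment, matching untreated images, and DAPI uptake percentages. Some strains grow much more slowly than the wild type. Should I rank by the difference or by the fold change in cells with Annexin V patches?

Either ranking could mislead you. Undamaged yeast display phosphatidylserine at old division sites, and strains that grow differently may contain different proportions of scarred mothers. Neither calculation detects a new wound on a cell that was already positive.

Stain fresh samples with Annexin V followed by Calcofluor white, and take whole-cell stacks. Let chitin shape decide: a ring is a bud scar, so drop that patch, whereas a spot marks a wound, so keep it. Tabulate lysed and uniformly stained cells separately. Compare treated and mock values of 100 × (cells with a non-scar patch) / (cells scored). The scar background rests on little evidence, so measure it in each untreated strain.

More patches could mean easier wounding or poorer repair. To help distinguish these, give undigested cells 15 minutes in DAPI with no additive, SDS, 20 mM EGTA, or both. Normal repair needs calcium and apparently hides most wounds, so expect severalfold more uptake with both. Prioritize mutants with excess non-scar patches that already leak in SDS alone. Treat them as candidates, since EGTA may also increase susceptibility.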